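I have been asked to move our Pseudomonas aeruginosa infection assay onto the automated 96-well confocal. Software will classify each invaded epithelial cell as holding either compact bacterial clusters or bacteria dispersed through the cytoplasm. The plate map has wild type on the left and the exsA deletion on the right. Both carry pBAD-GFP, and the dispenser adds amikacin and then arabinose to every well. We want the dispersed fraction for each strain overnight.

That dispensing program needs changing. Inducing pBAD-GFP with arabinose can weaken type III secretion and cytoplasmic spread, while the deletion stays vacuolar anyway. Even perfect classification could therefore make my strains look too alike. I will replace the wild type's plasmid with a GFP reporter driven by a type III secretion promoter, and dispense arabinose, to 1%, only into deletion wells. The classifier must use location, since brightness is not comparable between promoters. My wild-type numbers will describe only bacteria expressing the secretion system, leaving some vacuolar ones uncounted.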